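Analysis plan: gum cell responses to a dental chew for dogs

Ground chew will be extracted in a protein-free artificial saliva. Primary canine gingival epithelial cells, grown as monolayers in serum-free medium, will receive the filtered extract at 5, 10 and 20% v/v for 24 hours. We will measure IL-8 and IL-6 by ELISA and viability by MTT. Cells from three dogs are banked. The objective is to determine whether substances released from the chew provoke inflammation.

The saliva will be qualified before any chew is tested. In human primary oral epithelial monolayers, even protein-free saliva at 5–20% can raise IL-8 dose-dependently, by up to roughly 15-fold, with normal viability. A comparison with medium alone could therefore blame the chew for its vehicle. The evidence is limited and may not transfer to dogs, so our own blanks will decide the design.

1. We will expose cells for 24 hours to chew-free saliva at 1, 2.5, 5, 10 and 20%, alongside medium alone. Both salt-only saliva and complete saliva, containing mucin and enzymes, will be tested on every endpoint, because effects differ by recipe and cytokine.
2. If full-thickness canine tissue is obtainable, we will prefer it with complete saliva, since three-dimensional oral tissues appear less prone to the IL-8 rise. Its pilot will compare 20–100% saliva, applied apically, with buffer and air-exposed controls.
3. Pilot supernatants will be assayed neat, 1:5 and 1:25 to set ELISA dilutions for each condition.
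4. We will calculate vehicle effect = blank / medium or buffer control. The tolerance, fixed beforehand, will be 1 plus or minus twice the control coefficient of variation. We will adopt the highest percentage that passes for every endpoint. If none passes, we will change the model or extract in culture medium.
5. If a low percentage requires more chew per millilitre, we will measure the extract's contents, because recovery can fall as loading rises.
6. Doses will be topped up with blank to the same total saliva. The primary outcome will be product effect = extract / matched blank, reported with absolute concentrations and the vehicle effect.
7. A known inflammatory stimulus must give a clear response in the chosen vehicle before we accept a negative result. We will repeat the work with cells from each dog.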